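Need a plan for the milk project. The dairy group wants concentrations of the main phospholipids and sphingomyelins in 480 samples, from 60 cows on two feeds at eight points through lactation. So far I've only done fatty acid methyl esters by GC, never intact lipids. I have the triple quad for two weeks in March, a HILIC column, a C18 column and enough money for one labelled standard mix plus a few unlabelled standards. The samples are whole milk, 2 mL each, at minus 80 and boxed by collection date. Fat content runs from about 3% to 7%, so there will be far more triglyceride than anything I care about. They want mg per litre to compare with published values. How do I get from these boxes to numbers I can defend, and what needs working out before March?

Use HILIC, which elutes triglycerides early and each class near its standard.

- Buy a deuterated mix covering PC, PE, PI, PS and sphingomyelin, plus an unlabelled calibrant for each.
- Warm milk briefly to 38 °C and mix, spike 50 µL with standards, then Folch extract.
- Borrow instrument days before March to establish transitions, linearity, spike recovery (80 to 120%) and CVs (under 15%). Watch PS, which tails.
- Extract eight batches beforehand, keeping each cow together, balancing feeds and randomising order.
- Run a calibration curve with every batch and use the nearest in time. Ratios can drift over days despite deuterated standards, so track slopes and QCs, particularly for sphingomyelin.
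- Inject pooled milk QCs every ten samples. Fifteen-minute runs take about a week, leaving time for repeats.

Correct isotope overlap, convert each species to mg/L and sum by class. Report per gram of fat too. Responses vary between species, so cross-check several samples by phosphorus NMR.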